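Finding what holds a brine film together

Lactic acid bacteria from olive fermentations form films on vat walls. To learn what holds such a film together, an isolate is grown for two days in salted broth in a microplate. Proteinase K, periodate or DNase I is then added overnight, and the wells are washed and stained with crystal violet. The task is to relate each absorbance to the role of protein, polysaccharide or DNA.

Do not assume three decreases. Absorbance reflects both retained biomass and dye bound per unit biomass. Protease and periodate can raise it, possibly by loosening cells without detaching them. DNA may be the scaffold even at two days, and DNase can lower staining despite salty spent broth. Evidence for this pattern is limited, so test each strain. Divide blank-corrected treated absorbance by that of a control given the reagent's complete buffer. Check ratios above one against attached cell counts, since more stain without more cells points to altered dye binding.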